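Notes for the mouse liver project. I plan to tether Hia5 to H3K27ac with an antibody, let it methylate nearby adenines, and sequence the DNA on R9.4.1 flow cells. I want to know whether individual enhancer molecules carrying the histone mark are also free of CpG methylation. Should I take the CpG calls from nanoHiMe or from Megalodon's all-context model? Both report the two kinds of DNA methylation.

My question rests on single molecules, and the interesting ones will carry added 6mA, which shifts the pore current. On amplified DNA labelled with Hia5 in vitro, that takes Megalodon's all-context CpG calls from excellent to little better than guessing. NanoHiMe and nanopolish lose little.

Megalodon's read-averaged levels do agree well with bisulfite across the genome in antibody-labelled human cells, although nanoHiMe's agree better. But an average can conceal mistakes on the very reads I want to classify.

My liver nuclei may be labelled at a different density, so I'll check how well the tolerance holds. I'll run nanoHiMe and nanopolish on labelled and IgG samples, comparing both with one bisulfite reference at the same CpGs, inside and outside peaks. For single-read accuracy, I'll use amplicons given M.SssI, Hia5, both or neither.

I'm choosing nanoHiMe. Log-likelihood ratios of at least 1.5 will count as methylated, those of −1.5 or below as unmethylated, and the rest will stay uncalled. I'll score 6mA in its 50-bp windows, which is enough resolution for an enhancer.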